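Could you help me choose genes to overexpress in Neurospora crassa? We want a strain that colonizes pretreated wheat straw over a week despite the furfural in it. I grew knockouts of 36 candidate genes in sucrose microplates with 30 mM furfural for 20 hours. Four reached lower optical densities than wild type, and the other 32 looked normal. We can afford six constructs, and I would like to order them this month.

Put all 36 knockouts on agar before you order. A deletion can be plainly furfural-sensitive there while giving a normal liquid curve, so useful genes may be among your other 32. Early absorbance may mostly reflect germination and initial biomass, whereas your fungus must keep extending for days. That explanation is unproven, and nobody can yet say how often hits are missed, so make the comparison yourself.

1. Calibrate wild type in each format at 0, 15, 30 and 60 mM. Carry forward a moderate and a strong dose, because a defect may show at only one. Keep the carbon source constant.

2. Spot equal inocula on treated and untreated agar, with three independent replicates and wild type alongside. Measure radii over several days. Even wild type can sit still for nearly two days at 60 mM, so wait, note the delay, and fit the rate once growth starts.

3. Compute S = (mutant treated rate / mutant untreated rate) / (wild-type treated rate / wild-type untreated rate). An S below one indicates sensitivity beyond ordinary slow growth.

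4. Repeat the microplates at both doses with untreated controls, reading every 15 minutes for 20 hours. Subtract blanks and starting absorbance. Record lag delay as treated minus untreated time to detectable growth, and separately record inhibition as 1 − treated/untreated final absorbance.

5. Take cutoffs from wild-type replicate variation. Retain every gene whose knockout is reproducibly sensitive on any measure in either format.

6. Complement each hit in the format that exposed it, and count germinated conidia at four and six hours to identify early defects.

7. Recheck hits on your straw, because carbon source can shift tolerance.

Then choose your six from the confirmed genes and express them constitutively. Test each resulting strain, since a sensitive knockout does not guarantee that extra expression will help.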